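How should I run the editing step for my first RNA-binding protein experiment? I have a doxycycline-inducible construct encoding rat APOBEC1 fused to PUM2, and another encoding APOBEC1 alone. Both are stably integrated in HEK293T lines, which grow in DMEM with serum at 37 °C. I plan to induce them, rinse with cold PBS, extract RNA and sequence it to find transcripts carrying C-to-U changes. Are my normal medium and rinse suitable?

Yes, both are suitable. Buffer becomes a concern when a purified rat APOBEC1 fusion has to work without cofactors, because it can lose all Sanger-detectable editing at 75 mM NaCl or at 25 °C. Results on that differ between labs, so people using purified protein should check their own across salts and temperatures. Your fusion is made inside living cells and edits there, and it needs no low-salt treatment. Diluting the medium would only stress the cells.

1. Seed at least three independent cultures of each line, along with uninduced cultures. Choose a density that leaves them short of confluence at harvest.
2. Add doxycycline in normal complete medium and keep the cells at 37 °C. Use a small pilot to choose a dose and duration that give clear expression in healthy cells. Around 24 hours is a reasonable first time point.
3. Confirm expression by western blot in spare wells. Aim for similar amounts of the fusion and of APOBEC1 alone, since enzyme abundance affects background editing.
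4. Remove the medium, rinse once with cold PBS, and immediately add a denaturing RNA extraction reagent.
5. Purify the RNA, treat it with DNase and check its integrity.
6. If you know a PUM2 target in these cells, amplify its bound region by RT-PCR and look for editing before paying for libraries.
7. Prepare stranded RNA-seq libraries and sequence all groups to similar depth.
8. Align the reads and call C-to-T changes relative to the transcript strand. Require adequate coverage, and use the uninduced cultures and known variants to exclude genomic differences.
9. Retain sites that recur across replicates and are edited more by the fusion than by APOBEC1 alone.

Go ahead with ordinary DMEM and your PBS rinse, and treat the transcripts that pass those comparisons as candidate PUM2 targets.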